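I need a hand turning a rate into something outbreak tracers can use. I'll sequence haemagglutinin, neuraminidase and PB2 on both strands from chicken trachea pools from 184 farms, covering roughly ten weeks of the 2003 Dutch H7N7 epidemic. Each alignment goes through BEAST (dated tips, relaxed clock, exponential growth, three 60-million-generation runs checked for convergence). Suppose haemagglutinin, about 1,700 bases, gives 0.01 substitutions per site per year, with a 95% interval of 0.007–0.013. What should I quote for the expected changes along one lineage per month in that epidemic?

If your figure misled the tracers despite three converged runs, the first place I'd look is the temporal signal, since chains can agree on a rate driven largely by the priors. Ten weeks is short, but your rate implies about three haemagglutinin changes along a lineage spanning that period, and 184 farms supply many branches on which to count them. That should be informative, and shuffling the tip dates would confirm it.

Convergence also cannot reveal a mismatch of timescales. Rates measured over weeks include mildly harmful mutations that selection later removes, so they tend to exceed long-term rates. That would matter for dating an ancestor decades back, but you are applying the rate to the same epidemic, and those transient changes are among the ones tracers will see. Likewise, pooling hides minority variants, but tracers will be comparing the same kind of farm consensus sequence from which you estimated the rate.

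The direct conversion therefore holds: 0.01 × 1,700 gives 17 substitutions per year. Quote about 1.4 nucleotide substitutions in haemagglutinin per lineage per month, with a 95% interval of 1.0–1.8, or roughly one every three weeks. Tell the tracers that this interval describes the average. Under a rough Poisson approximation, an individual lineage will usually gain zero to four changes in a month, and about a quarter will gain none, so identical sequences do not prove direct transmission. Two lineages each sampled a month after their common ancestor should differ at about 2.8 sites on average.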